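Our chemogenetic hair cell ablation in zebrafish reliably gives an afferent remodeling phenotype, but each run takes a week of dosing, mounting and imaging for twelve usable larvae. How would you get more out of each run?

I'd first find where you lose larvae, then get more measurements from each one, since dosing extra fish is cheap and mounting and imaging usually set the limit.

- Screen before dosing for bright, uniform expression of both transgenes and an inflated swim bladder, and treat about twice as many as you need.
- Check ablation under a fluorescence stereoscope so that only well-ablated larvae reach the confocal.
- Mount 10 to 20 per glass-bottom dish in about 1% low-melt agarose, using a mold for consistent orientation, and save the stage positions.
- If this is lateral line, take small stacks of the same three or four neuromasts in every fish. Treat the larva as your replicate, or use a mixed model.
- Image each larva before and after ablation, housing them singly between sessions, so that baseline variation matters less.
- Start a second clutch two days later to overlap the waiting periods.

If you only need an endpoint, the biggest gain is fixing 40 or more larvae in 4% PFA, staining for afferents and synapses, and imaging when convenient. Check once that fixation preserves the phenotype, and reserve live imaging for dynamics.

For the next run, I'd try prescreening and batch mounting, then fix the surplus. Keep the dosing as it is, since it works, and include drug-treated siblings lacking the ablation transgene.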